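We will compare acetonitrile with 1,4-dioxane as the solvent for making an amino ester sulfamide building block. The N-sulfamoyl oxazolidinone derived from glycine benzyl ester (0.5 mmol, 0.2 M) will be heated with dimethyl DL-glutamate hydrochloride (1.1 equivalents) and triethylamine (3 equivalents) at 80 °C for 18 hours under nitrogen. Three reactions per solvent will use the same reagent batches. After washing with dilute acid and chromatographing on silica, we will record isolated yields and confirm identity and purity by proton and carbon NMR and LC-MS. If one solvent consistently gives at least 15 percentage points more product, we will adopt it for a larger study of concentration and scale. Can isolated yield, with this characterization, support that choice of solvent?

Isolated yield measures the mass that survives reaction, washing and chromatography, so the question is whether anything other than product could add to that mass, or whether product could be lost selectively from one solvent.

The expected sulfamide has a molecular weight of about 402. The theoretical yield is therefore about 201 mg, and 15 percentage points corresponds to 30 mg, far above weighing error. That much retained dioxane, 2-oxazolidinone or triethylammonium salt would be conspicuous in the proton NMR spectrum. Symmetrical sulfamides from amine exchange would differ in mass and in the ratio of benzyl to methyl ester signals, while cyclized products would have lost methanol or benzyl alcohol. Racemic glutamate introduces no diastereomers, because the product has only one stereocentre.

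Product could go uncounted if it entered the acid wash. However, the sulfamide is not appreciably basic and carries three esters, including a benzyl ester, so it should favour the organic layer. Its esters should also tolerate brief contact with dilute acid and silica. Each reaction contains only 2.5 mL of solvent, which should have little influence on partitioning after normal dilution for extraction.

The reactions themselves may differ. Three equivalents of triethylamine are enough to free 1.1 equivalents of amine with base to spare, but the salts may dissolve less well in dioxane. Free dimethyl glutamate can also cyclize to methyl pyroglutamate on heating, consuming the small excess. Either effect could lower the yield, but each would be a real part of that solvent's performance under these conditions, and pyroglutamate is readily distinguished from the product. Whether the advantage persists at other concentrations and scales is the subject of the next study.

Finally, shared reagent batches remove batch differences, and three reactions per solvent will show whether run-to-run scatter is small relative to the required gap.

Isolated yield with this characterization can therefore support the choice. The comparison should proceed as planned, with a consistent advantage of at least 15 points deciding the solvent.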